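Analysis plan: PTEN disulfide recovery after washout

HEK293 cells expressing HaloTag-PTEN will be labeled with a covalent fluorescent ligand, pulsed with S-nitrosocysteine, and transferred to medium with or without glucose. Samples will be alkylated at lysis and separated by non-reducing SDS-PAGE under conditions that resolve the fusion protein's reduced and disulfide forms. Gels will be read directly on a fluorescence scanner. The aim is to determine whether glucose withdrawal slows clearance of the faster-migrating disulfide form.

The primary outcome will be the conventional band fraction, 100 × disulfide/(disulfide + reduced).

On immunoblots, this fraction can understate the effect of S-nitrosocysteine because an antibody may bind oxidized PTEN weakly. Here the signal comes from a dye attached to the tag before treatment. No epitope has to be recognized, and a labeled molecule contributes the same signal in either band. The two intensities can therefore be compared directly.

Scans will be acquired below saturation, and the same rules for band boundaries and local background will be applied to all lanes. Each gel will carry an unexposed sample to establish the baseline and a DTT-reduced sample to mark the position of the reduced form. No loading correction will be applied, since both measurements come from one lane.

The fraction will be plotted against time after washout. Recovery will be compared between media, with independent experiments as the unit of replication. Conclusions will concern the resolved disulfide form only, because modifications that leave mobility unchanged are counted with the reduced band.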